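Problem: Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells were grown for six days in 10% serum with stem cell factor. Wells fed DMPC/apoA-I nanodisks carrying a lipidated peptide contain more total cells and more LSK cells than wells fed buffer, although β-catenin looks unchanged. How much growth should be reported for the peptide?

Empty phospholipid/apoA-I disks can raise both total and absolute LSK counts without detectably stabilizing β-catenin. HDL's suppression of progenitors in fat-fed mice does not predict its behavior alone in culture, so your buffer comparison may overcredit the peptide. Repeat with empty disks matched for lipid, apoA-I and feeding schedule. Calculate LSK number as viable cells times their LSK fraction. For both counts, empty divided by buffer gives the carrier's effect, and loaded divided by empty gives the peptide's. Evidence for carrier-driven growth is limited, so measure it in each experiment.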